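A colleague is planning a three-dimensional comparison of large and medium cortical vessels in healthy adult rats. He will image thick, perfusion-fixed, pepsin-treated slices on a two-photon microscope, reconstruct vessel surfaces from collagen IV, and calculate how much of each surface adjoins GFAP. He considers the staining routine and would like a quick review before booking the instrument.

Check the collagen IV outline against an independent vessel label before reconstructing any surfaces. In perfusion-fixed adult rat cortex, segments with abundant GFAP very often have faint or undetectable collagen IV, pepsin notwithstanding. Both of the size classes you want to compare are affected. Two-photon imaging cannot supply absent staining, so such stretches would fall out of the reconstruction, although that wouldn't prove they lack basement membrane.

Add an endothelial marker that remains uninterrupted after retrieval to a few spare slices. Within each size class, and at equal imaging depth, record the collagen-negative fraction separately for GFAP-rich and GFAP-poor segments.

Should you find breaks, start by trying surfaces built from an independent label. One candidate is a fluorescent dextran–acrylamide cast, perfused cold, which gives almost complete labeling with intact GFAP staining in mice. In that species, tomato lectin can leave about two-fifths of vessel area unmarked, and gelatin–FITC–albumin diminishes GFAP-positive area.

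Book the full imaging run once your chosen label traces rat vessels continuously and GFAP staining matches conventionally fixed controls.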